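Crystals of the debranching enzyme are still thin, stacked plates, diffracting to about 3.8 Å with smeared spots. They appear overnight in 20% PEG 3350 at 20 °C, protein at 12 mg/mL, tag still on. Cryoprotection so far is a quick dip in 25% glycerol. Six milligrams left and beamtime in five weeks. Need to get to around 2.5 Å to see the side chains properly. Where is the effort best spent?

Put most of the effort into microseeding at lower supersaturation. Overnight stacks suggest growth is too fast, and several lattices would explain the smearing. The glycerol dip is the next suspect, followed by the tag.

1. This week, shoot the cleanest single plate at room temperature if you can reach a home source. Sharper spots implicate cryoprotection, while the same smearing points to growth.

2. Start seeding now. Crush a few stacks in 50 µL of reservoir and dilute tenfold serially to 1:100,000. Try 12 to 18% PEG against 6 and 9 mg/mL protein, at 20 °C and somewhere cooler, aiming for a few crystals over several days. At 1 µL of protein each, 96 drops cost under 1 mg.

3. Make the cryoprotection gentler. Use mother liquor with 2% extra PEG and raise glycerol or ethylene glycol to 20% in 5% steps. Growing crystals with 5% already present eases the transfer. Separate single plates and mount them on meshes to limit bending.

4. In parallel, cleave the tag from 2 mg, if it has a protease site, and finish with gel filtration. Seed this into your grid and two broad screens using nanolitre drops, since different packing may be what gets you to 2.5 Å.

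5. In weeks two and three, spend another milligram on an additive screen around the best condition and on ligands. Try 10 mM maltose or maltotriose, or 2 to 5 mM acarbose or cyclodextrin, which can steady mobile loops.

Keep the remaining 2 mg for reproducing the winner, and start another prep now if possible. Freeze twenty or so crystals across your best conditions by week four.

If you still have only plates, ask for a microfocus beam, raster the edges for single lattices, and merge wedges from several crystals. Should clean single crystals still stall above 3 Å, the next investment is a construct with flexible ends trimmed, or a homologue.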